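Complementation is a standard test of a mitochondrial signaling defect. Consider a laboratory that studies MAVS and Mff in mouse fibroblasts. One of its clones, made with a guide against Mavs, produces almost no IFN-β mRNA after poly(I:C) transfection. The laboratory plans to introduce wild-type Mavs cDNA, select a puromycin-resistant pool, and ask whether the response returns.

Before choosing stable expression, identify the protein being replaced. When it is Mff, stable expression can cause excessive phosphorylation at its AMPK site, restoring fission while leaving interferon low. Such a rescue calls for transient wild type or stable S146A, with a check of phosphorylation. Here the transgene encodes MAVS. Mff is still made from its own locus, so that concern does not arise and the conventional plan is appropriate.

Transfect the clone with Mavs or empty vector, and select until untransfected control cells have died. Confirm mitochondrial localization and choose a pool with expression near the parental level, because excess MAVS can signal without a stimulus. Transfect parental, vector and complemented cells with 1 µg/mL low-molecular-weight poly(I:C), keeping mock-treated wells for each. Measure IFN-β mRNA about eight hours later and normalize it to a reference gene.

A low baseline and restored induction in the complemented pool attribute the defect to loss of MAVS. No Mff mutant or phospho-Mff blot is required.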